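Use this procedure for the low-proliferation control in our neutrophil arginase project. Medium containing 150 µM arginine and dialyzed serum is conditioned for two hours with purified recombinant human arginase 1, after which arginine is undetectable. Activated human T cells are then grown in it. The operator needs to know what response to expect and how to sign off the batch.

1. Expect suppression. Brief conditioning can boost proliferation when intact neutrophils supply a fast-released stimulant before arginine runs out. This medium received only purified enzyme, so no conditioning time course is needed.
2. Activate T cells for 48 hours and pulse with labeled thymidine for 16 hours to measure DNA synthesis.
3. Divide by the same donor's activated counts in untreated medium, since donors vary.
4. Accept the batch if the ratio approaches that of arginine-free medium, because arginine removal accounts for the effect.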